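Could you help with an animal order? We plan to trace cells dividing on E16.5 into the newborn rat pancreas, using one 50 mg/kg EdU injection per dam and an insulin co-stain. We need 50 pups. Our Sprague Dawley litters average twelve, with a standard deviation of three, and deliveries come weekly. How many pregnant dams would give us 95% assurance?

The calculation assumes that a mean from unexposed animals will hold after days with a label in their tissues. But an experimental tool can progressively injure its host, making undamaged controls a poor guide. In nerve tracing, for example, a harmless vector stays within its pathway, whereas one that kills the pathway possibly leaks from dying terminals.

Your colony records are that undamaged control, and may lead you to expect too many pups. A single EdU dose above about 25 mg/kg can reduce births, probably by damaging cells over later divisions.

Lower the dose to 25 mg/kg first. Litters change little at 10 to 25, and neurons label clearly, though you should confirm the signal in pancreas.

Then find the smallest n for which n × m − 1.645 × s × √n reaches 50, where m is the treated mean and s its standard deviation. With twelve and three, five dams give about 49 and six give about 60. Order six across two deliveries, and check the first births. If litters are small and labelling is strong, move toward 10 mg/kg before ordering more.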